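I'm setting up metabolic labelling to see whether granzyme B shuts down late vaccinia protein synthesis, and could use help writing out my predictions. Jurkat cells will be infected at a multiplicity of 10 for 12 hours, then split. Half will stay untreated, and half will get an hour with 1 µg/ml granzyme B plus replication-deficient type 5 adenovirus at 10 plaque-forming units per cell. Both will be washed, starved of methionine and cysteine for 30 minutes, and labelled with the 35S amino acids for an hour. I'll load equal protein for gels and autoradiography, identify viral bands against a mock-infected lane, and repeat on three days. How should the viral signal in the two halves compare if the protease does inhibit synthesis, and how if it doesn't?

I'll start with amounts and timing. Granzyme B at 1 µg/ml is roughly 30 nM, a reasonable dose with adenoviral delivery, and it has 90 minutes to act before labelling begins. Washing won't remove internalised enzyme or mend cleaved proteins. A multiplicity of 10 should infect most cells, and by 12 hours late vaccinia synthesis should dominate.

Only the treated half gets adenovirus, so could that suppress the signal? Adenoviral takeover of translation depends on its late phase, typically 12 hours or more after entry and following genome replication. Here a replication-deficient virus has just 2.5 hours. Ten infectious units might mean a few hundred particles per cell, enough to open endosomes but unlikely to disturb established vaccinia translation much. An adenovirus-only lane would document that, but I expect little effect.

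If granzyme B inhibits synthesis, I predict the same viral bands, clearly fainter in the treated half at equal loading. Equal loading won't hide this, because total protein is overwhelmingly old, while the label reports only the final hour. If it doesn't inhibit synthesis, the viral bands should be about equally strong in both halves.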